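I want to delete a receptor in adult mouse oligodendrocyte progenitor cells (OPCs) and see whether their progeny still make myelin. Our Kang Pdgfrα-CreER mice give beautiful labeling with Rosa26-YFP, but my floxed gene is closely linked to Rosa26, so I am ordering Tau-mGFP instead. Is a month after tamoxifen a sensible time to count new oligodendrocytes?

Your new cross puts the Kang driver with Tau-mGFP. Despite its specificity with YFP, this driver can then spread GFP across the CNS, hiding individual cells at both 7 and 30 days, even after one tamoxifen dose. Trace with the less efficient Rivers Pdgfrα-CreERT2 line, which marks a subset of OPCs plus their progeny. A month is then suitable. Evidence is limited, so pilot both times with vehicle and Cre-negative controls. Because partial deletion dilutes phenotypes, confirm by giving EdU to Kang mice lacking Tau-mGFP and counting EdU-positive, CC1-positive oligodendrocytes.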